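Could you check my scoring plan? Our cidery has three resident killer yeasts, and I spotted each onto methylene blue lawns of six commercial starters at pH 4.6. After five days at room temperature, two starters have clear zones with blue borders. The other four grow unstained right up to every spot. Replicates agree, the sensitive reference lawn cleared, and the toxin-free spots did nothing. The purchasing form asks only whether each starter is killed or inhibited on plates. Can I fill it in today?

Yes, score them today. Longer incubation and microscopy are needed when you want to say that a yeast does not respond at all, because an unstained, fully viable lawn can later form a white halo rich in elongated cells. Your form asks only about killing and inhibition, which staining and clearing measure, and your controls worked.

For each pairing, record the zone width and any blue border. Enter two starters as sensitive, naming the producers that affected them. Enter the other four as "no killing or inhibition detected at day five; morphology not assessed."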